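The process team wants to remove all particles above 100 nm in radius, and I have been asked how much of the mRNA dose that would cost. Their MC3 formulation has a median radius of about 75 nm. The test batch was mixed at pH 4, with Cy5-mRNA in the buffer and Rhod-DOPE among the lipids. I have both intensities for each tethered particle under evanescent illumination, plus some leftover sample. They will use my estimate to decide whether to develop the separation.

The answer is the share of Cy5 above the cutoff, so it depends on where 100 nm falls on the rhodamine scale. If the dye marked area, that would be (100/75)², about 1.8 times the median brightness. But I should expect premixed Rhod-DOPE to follow volume. It is negatively charged and probably enters the core with protonated MC3, as RNA does. The threshold is then (100/75)³, about 2.4 times the median. Using the area rule would count everything above roughly 91 nm as waste and overstate the loss.

The mechanism is unproven and the evidence covers few formulations, so I'll calibrate on the leftover sample.

1. I'll record both colours and measure scattering in 0–30% iodixanol, normalized to silica beads of known size. A Rayleigh–Gans–Debye fit, allowing for field decay, gives radius and refractive index. I'll exclude poor fits and sizes where scattering no longer increases.
2. I'll divide fluorescence by the particle average of exp(−z/d), where z is height and d is the intensity decay length. Otherwise I would undercount cargo in the large particles.
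3. I'll keep cargo-free particles, perhaps a tenth of the total, out of the fits.
4. I'll fit log intensity against log radius to get cargo slope a and dye slope b. Both should be near 3, leaving the ratio change, (r₂/r₁)^(a−b), near 1. A slight fall in intensity/r³ could just be radius error.
5. I'll check that log dye against log cargo has a slope near 1, and ask for a labelled PEG-lipid batch, which should give 2/3.
6. I'll size the original particles with r = r_ref × (I/I_ref)^(1/b), taking the reference values from my calibration and iterating the field correction.
7. Finally, I'll sum corrected Cy5 above 100 nm and divide by the total.

That fraction is the loss for a perfectly sharp separation, which I'll state alongside the estimate.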